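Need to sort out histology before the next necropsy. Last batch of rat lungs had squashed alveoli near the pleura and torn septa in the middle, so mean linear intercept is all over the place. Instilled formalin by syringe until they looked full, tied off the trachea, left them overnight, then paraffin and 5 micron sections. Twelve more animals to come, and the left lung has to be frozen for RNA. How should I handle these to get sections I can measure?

Switch to fixation at a constant pressure of 20 to 25 cmH2O. Filling by syringe gives uncontrolled pressure, which probably tore the septa, while the squashed edges suggest uneven filling, leakage or handling.

Exsanguinate the rat, cannulate the trachea and open the chest without nicking the lungs. Tie off the left hilum, cut the left lung away beyond the tie and snap freeze it before any formalin goes in, storing it at -80 °C. Make sure the ligature spares the right bronchus.

Connect the cannula to a reservoir of 10% neutral buffered formalin, with the fluid surface 25 cm above the lung and the tubing cleared of bubbles. An open syringe barrel on a stand works well. Check that all four right lobes fill, and hold the pressure for 20 to 30 minutes, topping up as needed. Continued flow means a leak, so tie or clamp it. Tie the trachea while still under pressure, then immerse the lung in at least ten volumes of fixative for 24 hours, under wet gauze to keep it submerged. Measure its volume by fluid displacement, because mean linear intercept depends on inflation.

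Handle the lung only by the trachea. Cut 3 mm slabs at regular intervals from a random start with a fresh blade, and use cassettes deep enough not to press on them. Process all groups alike, since paraffin shrinks lung considerably. Five micron sections are fine, but keep the water bath near 40 °C and float them briefly, as overspreading also tears septa. Measure systematically sampled fields blind to group, excluding large airways and vessels.

Try this on a spare rat first if you can. If tears persist and line up with the cutting direction, look at the blade and wax infiltration. If the edges still collapse, keep the lung under pressure overnight. Don't pool the results with the last batch, because the inflation won't be comparable.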